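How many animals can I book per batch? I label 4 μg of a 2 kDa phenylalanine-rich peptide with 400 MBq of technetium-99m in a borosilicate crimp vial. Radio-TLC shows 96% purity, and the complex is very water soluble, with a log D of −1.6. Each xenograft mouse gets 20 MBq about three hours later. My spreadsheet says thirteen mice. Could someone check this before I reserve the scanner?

You may have enough for only one or two. Your spreadsheet assumes everything reaches the syringe, yet plain glass can hold over four fifths of such a small peptide load. Water-soluble complexes can have sticky patches, and TLC cannot see material left on the wall.

Multiply starting activity by recovery, purity and decay: 400 × 0.2 × 0.96 × 0.71 leaves about 55 MBq, possibly less. The size of this loss is poorly established, so measure yours before booking.

Switch to silanized vials and try 5, 15 and 30 μg under your normal conditions, keeping your present preparation as a control. Count both the drawn liquid and the drained vial. Recovery is the drawn activity, corrected for decay, over the activity added.

At 15 μg you have 7.5 nmol, so 800 MBq gives about 107 GBq/μmol. Don't assume added peptide spoils targeting. A little may occupy sites outside the tumor and improve uptake, although too much competes. Establish your range by biodistribution, then book from a confirmed full-size batch.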